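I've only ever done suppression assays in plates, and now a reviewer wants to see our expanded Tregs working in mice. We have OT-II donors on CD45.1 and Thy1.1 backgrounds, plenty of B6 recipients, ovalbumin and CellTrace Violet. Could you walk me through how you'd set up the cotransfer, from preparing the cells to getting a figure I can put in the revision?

Use Thy1.1 responders and CD45.1 Tregs so you can distinguish both from host cells. Plan several harvests: Tregs may hold divided responders in the node, so one early sample can hide suppression.

1. Sort naive CD4+CD25−CD62L+CD44low responders. Label with 5 µM CellTrace Violet (20 minutes, 37°C).
2. Debead Tregs, rest overnight in IL-2 and check Foxp3.
3. Inject 500,000 responders intravenously, alone or with 500,000 or a million Tregs. Use five sex-matched recipients per group per day, plus two unimmunized controls.
4. Next day, inject 20 µg ovalbumin with 1 µg LPS into the hock. Pilot timing and dose, since strong stimulation overwhelms suppression.
5. Harvest draining nodes, a non-draining node and spleen on days 3, 4 and 5, add counting beads and gate live CD4+Thy1.1+CD45.1− cells.
6. Show histograms, division index and responder numbers by site and day from two experiments. Less division with lower counts across sites supports suppression, though numbers can fall even when division barely changes. More cells in the node but fewer in spleen suggests retention.

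Substituting expanded conventional OT-II cells for Tregs controls for competition.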